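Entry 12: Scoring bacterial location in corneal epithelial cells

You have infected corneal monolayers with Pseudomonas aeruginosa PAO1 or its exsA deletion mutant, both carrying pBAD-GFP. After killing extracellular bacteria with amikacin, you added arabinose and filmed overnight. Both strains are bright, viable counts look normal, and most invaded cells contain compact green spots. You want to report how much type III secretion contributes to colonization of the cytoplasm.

Relabel the wild type before reporting. Arabinose induction of pBAD-GFP can reduce type III secretion and cytoplasmic spread. The exsA mutant stays in vacuoles anyway, so matching labels can make the strains look too similar. Brightness, viable counts and host death can all miss this.

**Remedy.** Replace the wild type's plasmid with a GFP reporter driven by a type III secretion system (T3SS) promoter, and omit its arabinose. Keep pBAD-GFP in the mutant, which cannot activate that reporter. Infect at a multiplicity of 10, and change to 200 µg/mL amikacin with propidium iodide at 3 hours. Bring only mutant wells to 1% L-arabinose at 3.5 hours. Image hourly from 4 to 20 hours, scoring invaded cells that exclude the dye.

**Confirmation.** Film wild type with each label and compare the fraction of invaded cells showing spread. The evidence covers one background and one construct, so measure the loss yourself.

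**Reporting.** The reporter misses T3SS-off bacteria and undercounts vacuolar ones. State that wild-type results describe T3SS-expressing bacteria, and never compare brightness between promoters.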